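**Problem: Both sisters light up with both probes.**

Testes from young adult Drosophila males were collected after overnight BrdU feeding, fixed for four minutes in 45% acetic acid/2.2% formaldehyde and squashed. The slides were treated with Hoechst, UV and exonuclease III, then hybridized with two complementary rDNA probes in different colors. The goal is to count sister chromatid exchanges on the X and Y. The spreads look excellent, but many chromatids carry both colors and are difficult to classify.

Most people first wash more stringently or dilute the probes. Neither addresses the leading suspect, which is the fixative. In chromosome orientation FISH (CO-FISH), DNA must become single-stranded only where the BrdU-containing strand is removed. Even four minutes in 45% acetic acid can produce signal without BrdU, probably because acid-induced breaks let exonuclease III digest either strand. Probes then find real targets on the wrong sister, which could mimic or conceal exchanges.

**Start with fresh tissue and fix in 13% acetic acid/4% formaldehyde.** Mix 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water. Include 1 mM EDTA in solutions, except for the exonuclease reaction and the preceding rinse.

1. Feed BrdU for 16–18 hours to label one S phase in germline stem cells. Process unlabeled males alongside.
2. Swell testes in 0.5% sodium citrate for 5–10 minutes, then apply the new fixative for 4–5 minutes.
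3. Squash, freeze in liquid nitrogen, remove the coverslip, dehydrate in ethanol and dry.
4. Rehydrate, apply RNase A for 15 minutes at 37°C, postfix in 4% formaldehyde/PBS, dehydrate and dry.
5. Stain with 0.5 µg/mL Hoechst 33258 for 15 minutes and deliver 5,400 J/m² at 365 nm.
6. Digest with 3 U/µL exonuclease III for 15 minutes at 37°C.
7. Wash, incubate in 50% formamide/2× SSC for 10 minutes at room temperature and dehydrate in cold ethanol.
8. Denature the probes alone, chill them and hybridize for 16 hours at 37°C.

The problem is solved when unlabeled testes give essentially no signal and labeled chromosomes without exchange show one color per sister. If the control still fluoresces, reduce the acid further while keeping spreads readable. The 13% figure comes from practical experience and has not been shown to be optimal.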